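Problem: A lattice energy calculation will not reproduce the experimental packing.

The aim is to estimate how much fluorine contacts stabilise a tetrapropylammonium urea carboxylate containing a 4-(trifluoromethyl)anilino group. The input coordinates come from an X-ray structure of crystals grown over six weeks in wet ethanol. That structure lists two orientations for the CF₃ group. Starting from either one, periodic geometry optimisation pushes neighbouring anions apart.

Verify the input molecule before adjusting the calculation. Slow growth under these conditions may replace CF₃ with COOH, which a disorder model can mask. Supposed fluorine contacts could then be hydrogen bonds.

Re-refine the diffraction data with the fluorines omitted. Look for a flat carboxyl group, with two peaks subtending about 123° at carbon. Check the growth liquor and rinsed crystals by high-resolution negative-ion mass spectrometry for the parent minus 23.998 Da. Precedent is scant, so seek both kinds of evidence. If they confirm conversion, rebuild with oxygens, reassess protons and cations, and recalculate.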